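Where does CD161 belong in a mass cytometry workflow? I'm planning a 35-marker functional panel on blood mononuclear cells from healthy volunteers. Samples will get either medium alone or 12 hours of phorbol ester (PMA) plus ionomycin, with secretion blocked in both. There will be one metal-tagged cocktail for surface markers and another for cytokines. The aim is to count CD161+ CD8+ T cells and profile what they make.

Try anti-CD161 in each cocktail, on separate portions of both stimulated and medium-only cells from one volunteer. The surface cocktail looks like its obvious home, but this stimulation cuts the fraction of human CD8+ T cells that stain for surface CD161, and changing the detector is no reason to expect otherwise.

Staining after permeabilization detects more positive cells, possibly because the protein moves inside, although nonspecific binding or stored protein could also account for it. The evidence is sparse and concerns fresh cells in treated HIV infection. Healthy donors and your reagents need their own test.

Exclude dead cells and set gates with metal-minus-one controls. These say nothing about specificity, so also inspect a population that should lack CD161. Then compare stimulated with medium-only frequencies separately for each placement.

If the surface frequency is maintained, leave the antibody there. If it drops, and the intracellular placement recovers signal and lessens the drop while negatives stay clean, move it and describe the channel as combined surface and intracellular CD161. If negatives shift upward or the drop is just as large, count CD161+ cells in an aliquot taken before stimulation.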